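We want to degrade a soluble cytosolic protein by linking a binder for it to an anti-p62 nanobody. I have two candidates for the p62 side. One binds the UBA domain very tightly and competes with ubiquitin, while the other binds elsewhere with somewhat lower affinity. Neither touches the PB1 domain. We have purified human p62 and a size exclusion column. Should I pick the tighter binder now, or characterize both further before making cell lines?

Check first whether p62 stays assembled with each nanobody bound. Clearing soluble cargo requires p62 oligomerization, and neither high affinity nor distance from PB1 guarantees that it survives. One ubiquitin-competitive UBA nanobody is known to break up human p62 oligomers, though either of yours may behave differently.

Mix 12.5 µM p62 with 0–8 molar equivalents of each candidate and leave for 2 h at 4 °C. Load 10 µL onto a Superdex 200 5/150 at 0.3 mL/min. Include binder alone and 50 µM K7A/D69A p62, which is defective in assembly. Save all fractions for gels, and rule out precipitation and proteolysis. Binder traveling with p62 in the void means large assemblies survive. Intact p62 coming off later means they are disrupted.

A degrader made from the known disruptive nanobody can clear mitochondria while failing on soluble cargo. That is probably due to lost assembly, but blocked ubiquitin binding could also be responsible. So if your weaker candidate preserves both functions, try it first and test clearance of your actual target.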